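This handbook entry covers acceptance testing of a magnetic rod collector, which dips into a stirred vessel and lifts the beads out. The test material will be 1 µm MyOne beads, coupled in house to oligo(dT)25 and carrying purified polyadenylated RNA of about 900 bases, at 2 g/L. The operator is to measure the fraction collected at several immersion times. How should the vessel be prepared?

Collection curves arise from particles migrating to the rod, and clumps arrive sooner than single beads.

1. Fill the vessel with high-salt SDS lysis/binding buffer, because loaded beads stay single when stirred in it. In deionized water they form clumps of several micrometres within minutes, which can flatter the collector.
2. Probe-sonicate before every test (52.3 kW/m³, 0.4 L, 1 minute). Cold storage causes clumping even in buffer, and stirring does not reliably reverse it.
3. Size a sample diluted in buffer to confirm dispersion, then start timing collection.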